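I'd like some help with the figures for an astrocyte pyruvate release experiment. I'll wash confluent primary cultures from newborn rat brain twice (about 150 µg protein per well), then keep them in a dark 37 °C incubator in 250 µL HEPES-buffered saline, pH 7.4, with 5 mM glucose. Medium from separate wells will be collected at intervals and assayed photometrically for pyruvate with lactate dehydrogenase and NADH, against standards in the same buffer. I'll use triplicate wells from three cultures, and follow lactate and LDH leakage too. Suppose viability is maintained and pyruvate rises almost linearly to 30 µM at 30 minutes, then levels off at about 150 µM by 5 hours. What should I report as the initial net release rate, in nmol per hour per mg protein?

Lactate dehydrogenase reduces pyruvate to lactate while oxidising one NADH per pyruvate, so the fall in absorbance at 340 nm measures the pyruvate present in the medium. Because each time point comes from a separate well, the volume stays at 250 µL and needs no sampling correction. The early, nearly linear rise gives the initial net rate, before reuptake becomes substantial.

Pyruvate also reacts with hydrogen peroxide to form acetate, so peroxide from the cells could in principle lower the reading. The reaction is slow at these concentrations, however, with a rate constant of roughly 2 per molar per second. Even a sustained 1 µM peroxide would remove less than 1% of the pyruvate in 30 minutes. Losing a tenth would take tens of micromolar peroxide throughout, which is implausible for healthy, unstimulated astrocytes that clear it rapidly with catalase and glutathione peroxidase. Darkness also prevents light-driven peroxide formation in HEPES. No correction is needed.

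Taking the starting concentration after washing as zero, 30 µM in 0.25 mL is 7.5 nmol per well. Over 0.5 hours that is 15 nmol per hour, which you divide by 0.15 mg protein.

Report an initial net release rate of **about 100 nmol per hour per mg protein**, using each culture's measured protein to give the mean and standard deviation across the three cultures. The 150 µM plateau reflects release and uptake approaching balance and does not enter this calculation.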